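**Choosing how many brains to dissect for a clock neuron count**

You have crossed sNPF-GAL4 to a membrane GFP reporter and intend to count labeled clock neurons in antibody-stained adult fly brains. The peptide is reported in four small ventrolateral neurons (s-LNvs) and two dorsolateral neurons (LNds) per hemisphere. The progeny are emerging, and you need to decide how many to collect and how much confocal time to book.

Plan on about zero labeled s-LNvs and LNds per hemisphere in females and fewer than 0.5 of each in males, unless you have better counts for your own driver, reporter and sex. Using four and two can overestimate the yield roughly tenfold or more. A driver may reproduce only part of its gene's regulation, and sNPF-GAL4 can label the mushroom bodies brightly while staying below detection in clock neurons. Even antibody-stained 40xUAS-mCD8::GFP does not solve this.

1. Run a small pilot, keeping the sexes separate. The expectations above rest on thin evidence from one line and establish neither a sex difference nor complete absence. Other insertions and knock-ins need their own counts.
2. Fix brains around ZT20, twenty hours after lights-on. Identify clock neurons by Timeless and PDF staining, then score GFP within them.
3. Check the mushroom bodies. GFP there confirms that the cross and staining worked.
4. Calculate the brains needed as k/(2rf), where k is the number of positive cells wanted, r is positives per hemisphere and f is the fraction of hemispheres that are countable.
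5. If r is near zero, change drivers or aim to put an upper limit on labeling. With no positives in n brains, the 95% limit on the fraction of brains with labeling is 1 − 0.05^(1/n), or 26% for ten brains.
6. Test any GAL80 against a driver that reliably labels the target cells, such as PDF-GAL4 for PDF-GAL80. A signal that was already rare cannot show you much by being absent.
7. Report animals, hemispheres, identified cells and positive cells.

A GFP-negative cell may still contain the peptide or a functional amount of effector. Even so, consider other neurons targeted by both driver and repressor before assigning a behavior to these clock cells.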